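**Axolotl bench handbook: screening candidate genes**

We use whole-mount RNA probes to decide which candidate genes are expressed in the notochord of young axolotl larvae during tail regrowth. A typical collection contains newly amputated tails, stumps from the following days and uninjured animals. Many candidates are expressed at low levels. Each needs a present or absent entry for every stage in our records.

A closed notochord admits reagents much less readily than a severed one. Conditions validated on new amputations can thus fill the later records with false absences.

1. **Tune each probe on healed stumps.** This matters most, since they are the hard cases. Try 10 µg/mL proteinase K at room temperature, and reject conditions that erode the epidermis or blastema.
2. **Lengthen three treatments together.** Digest for 15 minutes, wash for 10 minutes per change of PBS with 0.2% Tween, and allow about 24 hours in BM Purple with levamisole. Their individual effects are unknown. The times come from limited Xenopus observations, so check them in your pilot.
3. **Include new amputations and sense probes.** The former show that the probe works. Darkening in the latter tells you to stop earlier.
4. **Cut some uninjured tails after fixing.** Specific signal there must predate wounding.
5. **Hybridize sections before entering "absent".** Slicing after staining is too late to admit probe.
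6. **Record detection only.** Penetration may still differ between stages, making intensity misleading.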